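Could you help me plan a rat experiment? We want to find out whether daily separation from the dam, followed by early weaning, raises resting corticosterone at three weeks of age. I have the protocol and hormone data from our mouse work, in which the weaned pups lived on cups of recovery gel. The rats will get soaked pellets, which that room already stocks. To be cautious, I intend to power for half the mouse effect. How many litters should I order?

The change from gel to soaked pellets could remove the effect you are powering for. In early-weaned mice, low-protein, vitamin-free gel alone tends to stunt growth and raise corticosterone, whereas moistened chow leaves both near control values. Your mouse effect may partly reflect malnutrition, so halving it gives no safe lower bound.

The evidence comes from one mouse strain, so check it in rats. Agree on humane endpoints for poor growth, then pilot several normally reared litters against several separated litters on soaked complete pellets. Add unseparated litters weaned early onto those pellets to isolate separation itself.

Average corticosterone within each litter. For 80% power at two-sided α = 0.05, you need about 16 × (SD/difference)² litters per group, using the standard deviation of litter means and the rat pilot's difference. Plot hormone against weight within each sex, because a rise confined to small pups suggests a nutritional contribution.

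If the difference is near zero, consider stress reactivity or behavior as your primary outcome before ordering more animals.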